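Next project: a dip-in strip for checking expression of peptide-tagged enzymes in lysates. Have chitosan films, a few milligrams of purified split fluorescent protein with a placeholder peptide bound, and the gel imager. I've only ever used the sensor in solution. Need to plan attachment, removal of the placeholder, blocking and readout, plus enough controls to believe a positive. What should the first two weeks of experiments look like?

I'd attach the sensor covalently with the placeholder still bound, strip it on the film, and treat strips as single use. The main risk is that the stripped protein sticks to chitosan and never refolds, so test rebinding before touching lysate.

1. Days 1 and 2: Neutralize films in 0.1 M NaOH, rinse well and punch 5 mm discs. Image them wet to check background, and test their survival in the stripping solutions. Avoid glutaraldehyde and genipin, which make chitosan fluorescent.

2. Days 3 and 4: Activate discs with 1 to 2 mM bis-NHS PEG linker for 30 minutes, rinse quickly, and add 1, 3 or 10 µg sensor in PBS for two hours, kept humid. Quench with Tris and wash with 0.5 M NaCl. Discs without linker reveal simple adsorption.

3. Days 5 to 7: Compare your solution stripping method with 6 M urea at pH 8, using three five-minute changes. Avoid acid, which dissolves uncrosslinked chitosan. Try each with 0.5 and 1.25 M NaCl, keeping the same salt through refolding washes in Tris, pH 8. Negative residues around the emptied pocket may stick to a positive support and block rebinding, and screening that can take 1 M salt or more. Chitosan has little charge at pH 8, so the lower level may do. Move into 150 mM NaCl, add 10 µM peptide or buffer alone, and pick the condition with the best ratio between the two. Brightening in buffer suggests retained placeholder.

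4. Days 8 and 9: Compare 1% BSA and casein, each with 0.05% Tween 20, for blocking after stripping. Run triplicates with 0.1 to 10 µM peptide, imaging at 15 minutes, one hour and overnight. Use blue excitation for GFP, fix the exposure, and compare each disc with its own starting image.

5. Day 10: Try clarified lysates diluted fivefold. Include untagged enzyme lysate, that lysate spiked with peptide, a known tagged enzyme, sensor-free film and unstripped film.

I'd believe a positive that exceeds the untagged mean by three standard deviations, falls with dilution and agrees with your solution assay.

If rebinding is poor by day 7, strip in solution and attach afterward, or try biotinylated sensor on streptavidin-coated film. If the placeholder won't leave, it may have been coupled too, so switch to attachment through a unique cysteine.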